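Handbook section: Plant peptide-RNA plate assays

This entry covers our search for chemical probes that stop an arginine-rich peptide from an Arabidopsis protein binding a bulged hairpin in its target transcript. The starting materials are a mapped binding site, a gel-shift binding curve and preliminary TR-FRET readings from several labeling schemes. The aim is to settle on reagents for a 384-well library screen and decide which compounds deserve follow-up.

Select reagents by how much signal disappears when binding is disrupted. Picking the brightest scheme can hide inhibitors, because nonspecific proximity also produces FRET. This guidance rests on Tat-TAR in one buffer, so use step 3 to check it for the plant pair.

1. Obtain an N-terminally FLAG-tagged peptide with a few native residues flanking the motif, along with europium anti-FLAG. Expect a modest signal. Biotin-streptavidin on either partner can be brighter yet largely resistant to competition.
2. Use a short 5′-Cy5 hairpin, because longer RNA can keep signaling without its binding site. For controls, obtain bulge-deleted RNA and arginine-substituted peptide, both with and without labels, and unlabeled wild-type partners.
3. Establish specificity first, since everything else depends on it. Calculate R = emission at 665 nm / emission at 615 nm. Each labeled mutant should move R toward the no-peptide level, although mutant RNA may leave some signal. Unlabeled wild-type partners must compete, and unlabeled mutants must not. Change the tag or RNA length after a failure. Streptavidin is acceptable if it passes.
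4. Cross-titrate peptide and RNA around 50 nM each. Then vary antibody separately around 2.5 nM, because too much reduces the signal.
5. Incubate the partners with compounds for 30 minutes, add antibody, and read after another 30 minutes. Consistent timing keeps plates comparable.
6. Calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from uninhibited and competitor-treated wells, aiming above 0.5. Wells without peptide cannot demonstrate that a complex is displaceable.
7. Confirm hits by gel shift, which does not depend on FRET. In cells, measure an output that requires the interaction, one that does not, and viability. Expect most hits to drop out. Suspect another target if a compound is far more potent in cells than in the binding assay.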